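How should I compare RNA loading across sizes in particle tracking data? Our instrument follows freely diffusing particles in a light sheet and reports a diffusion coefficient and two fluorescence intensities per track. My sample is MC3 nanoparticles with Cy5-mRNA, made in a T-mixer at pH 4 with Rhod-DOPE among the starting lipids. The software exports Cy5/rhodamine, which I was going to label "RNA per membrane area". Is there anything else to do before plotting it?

Your two signals are set during assembly, when MC3 is positively charged and both RNA and Rhod-DOPE are negatively charged. The dye probably gets packed inside with the RNA, so expect its brightness to follow volume on any instrument. The exported ratio would then resemble a concentration and be nearly independent of size. True RNA per area doubles when a uniformly loaded particle doubles in radius.

You can establish what your ratio means as follows.

1. Obtain radius without using brightness. Use r = kT/(6πηD), where k is Boltzmann's constant, T is absolute temperature, η is viscosity and D is the diffusion coefficient. Reject short or poorly fitted tracks, because noisy radii flatten the slopes below.
2. Subtract background and correct for position in the light sheet. You need no evanescent-field correction with this illumination.
3. Treat particles without cargo as a separate population.
4. Fit log intensity against log radius to get a for Cy5 and b for rhodamine. This is the deciding step, since b near 3 means volume and b near 2 means area. An RNA-free shell of thickness t can raise a to 3r/(r−t).
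5. Calculate the ratio change between sizes as (r₂/r₁)^(a−b). For RNA per area, divide Cy5 by 4πr², remembering that r is hydrodynamic.
6. Plot log rhodamine vertically against log Cy5, which largely bypasses radius errors. Uniform loading gives a slope of 1 for a volume label and 2/3 for a surface label. Distrust a gentle decline in intensity/r³, which radius errors can produce unaided.
7. Repeat with a labelled PEG-lipid to confirm that your instrument recovers an area exponent near 2.

The evidence is confined to MC3 formulations with typical radii around 70–80 nm, and both the interior location and its cause are inferred. Let your own slopes decide the axis label.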